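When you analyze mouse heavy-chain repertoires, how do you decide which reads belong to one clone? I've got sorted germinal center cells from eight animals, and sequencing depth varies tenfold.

The usual rule is to group sequences from the same mouse that share a V gene, J gene and junction length, then cluster by junction nucleotide similarity. I'd use Immcantation:

- Collapse reads into UMI consensus sequences if you have UMIs. Otherwise, collapse duplicates and treat singletons cautiously.
- Assign genes with IgBLAST against a strain-appropriate reference, keeping productive sequences and allowing for ambiguous calls.
- Plot nearest-neighbor junction distances with SHazaM and put the threshold in the valley between the two modes, often around 0.1 normalized Hamming distance. If there is no clear valley, use distances between mice as a guide to unrelated sequences, or try SCOPer's spectral method.
- Run single-linkage clustering within each mouse, using one threshold for all eight. Similar sequences in different animals reflect convergence or contamination.

Assign clones using all the data, then repeatedly subsample to a common depth for diversity comparisons, ideally by UMI count. Also recluster a downsampled set, since deeper sequencing can bridge separate clones. Simpson diversity is much less sensitive to depth than raw clone counts. Check sorted cell numbers too, because extra reads can't compensate for fewer cells, and treat the mouse as your replicate.

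Finally, inspect trees for the largest clones. In stereotyped responses such as NP, independent clones can have nearly identical junctions, so shared V mutations or paired light chains help distinguish them.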